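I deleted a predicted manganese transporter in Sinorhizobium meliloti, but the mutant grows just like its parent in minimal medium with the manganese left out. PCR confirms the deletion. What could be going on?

Most likely the cells are still getting enough manganese. Leaving it out rarely removes it, because iron salts, other reagents, glassware and the inoculum all supply traces. Use plasticware, Chelex-treat the carbon, nitrogen and phosphate stocks, and add back high-purity magnesium, calcium and only as much of the other metals as growth requires. Then wash the cells and passage them two or three times in that medium to run down their stores.

The next possibility is that another transporter covers the loss. SitABCD is the main high-affinity manganese importer in S. meliloti, so if you deleted something else, its contribution may only show in a sitA mutant background. The prediction could also be wrong about the metal or direction. An exporter mutant would look normal in your experiment but be sensitive to excess manganese. Iron might also hide a defect, since some enzymes can use either metal, though that needs testing in your strain.

To separate these, grow parent and mutant from washed, depleted precultures with 0, 0.01, 0.1, 1 and 10 µM MnCl2, plus a high series up to about 1 mM. Run the low series at both minimal and usual iron, looking for a manganese-reversible defect that iron erases. Include a sitA mutant if you can get one. If even that grows normally without added manganese, suspect the medium. If it struggles and yours doesn't, redundancy or a different function is likelier.

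Should growth remain identical, try paraquat sensitivity or measure cellular manganese by ICP-MS, either of which can reveal a subtler defect. Confirm any phenotype by complementation.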